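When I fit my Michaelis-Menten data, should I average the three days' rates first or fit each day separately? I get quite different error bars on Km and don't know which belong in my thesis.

Fit each day separately, and report the mean of the three Km values with their variation, stating n = 3 independent experiments. The days are your replicates, so this shows how reproducible Km is. Fitting averaged rates gives an error that mostly reflects how closely the averages follow the curve, which hides day-to-day variation and often looks too good.

1. Fit each day's untransformed rates by nonlinear regression, treating replicate wells as technical replicates.
2. Check the residuals and substrate range, ideally about 0.2 to 5 times Km or wider. A day that never approaches saturation will give a poorly defined Km.
3. Report mean ± SD for Km and Vmax, and list the individual fits. If the Km values differ by more than about twofold, average their logarithms and report the geometric mean.
4. If you need a 95% confidence interval, use 4.30 times the standard error of the mean, since you have only two degrees of freedom.
5. Plot all the points, with a different symbol for each day.

If individual days are too noisy to fit well, use a global fit with a shared Km and a separate Vmax for each day. That allows for changes in active enzyme concentration, but its error assumes Km is the same every day, so label it as a fitting error.

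It is also worth seeing which parameter moves. If only Vmax drifts, suspect enzyme dilution or storage, whereas a shifting Km points to the substrate stock, pH or temperature.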